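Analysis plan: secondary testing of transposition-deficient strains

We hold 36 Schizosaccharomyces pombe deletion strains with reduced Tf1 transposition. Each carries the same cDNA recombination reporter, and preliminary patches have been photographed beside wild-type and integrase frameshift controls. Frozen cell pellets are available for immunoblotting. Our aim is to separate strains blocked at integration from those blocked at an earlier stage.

The customary analysis accepts any strain that recombines as well as the frameshift, but this sets the bar about a third too low. Frameshifting eliminates integrase protein, which stimulates recombination independently of catalysis. A host defective solely in integration would retain that stimulation.

We will therefore construct three active-site substitutions and verify that each abolishes integration while preserving protein abundance. All controls and deletions will be assayed together in liquid culture, since patches can conceal severalfold losses. Recombinants per viable cell will be expressed as a fraction of wild type, R.

The mean R of the active-site alleles defines the baseline, B. We anticipate roughly two-thirds, but will use our measured value because that expectation rests on few alleles. The cutoff will sit slightly below B, provisionally at 0.60, subject to allele and replicate variation. We will report R/B as an approximate guide. Strains that merely equal the frameshift will not be classed as integration-specific.

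Strains with Gag or integrase reduced at least twofold will be set aside. Those passing both filters will undergo cDNA blotting as late-step candidates.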